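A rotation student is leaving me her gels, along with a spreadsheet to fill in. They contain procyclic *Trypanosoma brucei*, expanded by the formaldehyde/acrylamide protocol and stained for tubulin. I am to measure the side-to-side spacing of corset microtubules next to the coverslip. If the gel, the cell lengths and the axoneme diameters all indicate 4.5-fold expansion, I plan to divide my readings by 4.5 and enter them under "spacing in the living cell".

Neither of my biological size checks measures the corset's lateral spacing. In this preparation, length and axoneme diameter track the gel while that spacing comes out roughly a quarter above the scaled electron microscopy figure. Dividing by 4.5 would carry the discrepancy straight into the spreadsheet. Composition probably makes structures expand unequally, though a low reference value or flattening on glass could also explain it. A native distance needs an independent reference for the corset itself.

What I can measure directly is the spacing in the gel. I'll take stacks at 80 nm per pixel, 100 nm apart in z, and make average projections of ten or so level patches. In each full Fourier spectrum I'll find the strongest periodic band, with no preset range, and take its reciprocal frequency. Transforming that band back should restore most of the microtubules, while transforming back everything else should not.

I'm renaming the column "expanded corset spacing", entering the readings undivided and putting the gel factor in the next column.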